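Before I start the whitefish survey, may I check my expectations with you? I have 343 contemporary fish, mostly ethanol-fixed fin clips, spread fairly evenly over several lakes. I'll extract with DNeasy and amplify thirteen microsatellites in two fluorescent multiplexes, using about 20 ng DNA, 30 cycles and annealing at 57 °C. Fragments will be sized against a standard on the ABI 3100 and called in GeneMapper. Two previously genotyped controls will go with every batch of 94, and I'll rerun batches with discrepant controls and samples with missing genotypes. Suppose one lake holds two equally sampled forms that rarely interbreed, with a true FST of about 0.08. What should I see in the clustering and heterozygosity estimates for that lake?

I picture myself as a microsatellite in a freshly clipped fin. Ethanol soon dehydrates the tissue and halts the nucleases around me, so I wait through storage with my repeat number unchanged. After lysis, washing and elution, I enter PCR among several thousand genome copies, making chance dropout very unlikely. The polymerase occasionally slips, but my true length still gives a recognisable peak in the capillary.

Could I be miscalled often enough to distort the structure? Sizing shifts should show in the controls, and failed reactions get repeated. A primer-site mutation could hide me reproducibly, but that would produce a heterozygote deficit at particular loci, persisting within each form. Erasing or inventing this much differentiation would take substantial errors at several loci, while roughly one or two percent is more plausible with such material.

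I would therefore expect two clusters in that lake, with most fish assigned clearly and a few ambiguous. Pooled, the fish should show fewer heterozygotes than expected across most loci, which is the Wahlund effect. The deficit should be roughly 4% if your 0.08 is a pairwise Weir–Cockerham value, or 8% if it is defined against pooled heterozygosity. Analysed separately, each form should be close to Hardy–Weinberg proportions.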